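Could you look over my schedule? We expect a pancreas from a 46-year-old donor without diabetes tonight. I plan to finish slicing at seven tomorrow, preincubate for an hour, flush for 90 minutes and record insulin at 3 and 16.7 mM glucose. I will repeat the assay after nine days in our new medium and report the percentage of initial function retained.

Delay your first assay by about 24 hours. Freshly cut slices respond weakly to glucose, apparently even after washes like yours, so your denominator would be too small and your medium would look better than it is.

Keep the slices well oxygenated meanwhile, on gas-permeable dishes at 30 °C with protease inhibitors. Then perifuse as planned. Calculate retention as 100 times the day-nine stimulation index curve area divided by the rested area. This interval has only modest support, so run spare adjacent slices tomorrow to see what resting changes.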